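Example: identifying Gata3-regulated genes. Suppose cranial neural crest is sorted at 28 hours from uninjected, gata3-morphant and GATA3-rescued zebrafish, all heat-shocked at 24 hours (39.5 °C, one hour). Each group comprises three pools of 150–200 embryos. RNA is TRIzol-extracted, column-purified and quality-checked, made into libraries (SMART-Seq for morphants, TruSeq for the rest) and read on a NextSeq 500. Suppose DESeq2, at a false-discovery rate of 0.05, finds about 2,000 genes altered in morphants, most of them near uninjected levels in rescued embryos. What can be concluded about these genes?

My first question is what DESeq2 assumes about these libraries. It was built for counts in which each gene is captured with comparable efficiency across samples, so that a size factor can absorb the technical difference. Here the morphants alone went through SMART-Seq, with oligo(dT) priming, template switching and full-length cDNA amplification. TruSeq fragments the RNA and random-primes it. The two have different gene-specific biases related to length, GC content and RNA integrity, which ordinary normalisation will not remove.

Could that be large enough? Such biases can reach several-fold and are reproducible, so tight triplicates would make them highly significant. They could plausibly produce hundreds or thousands of hits. Ordinary variation between collection days is probably smaller, and the shared heat shock is well controlled.

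I am tempted to take comfort from the rescue, but rescued and uninjected samples share TruSeq. Even if the morpholino and transgene did nothing, morphants would stand apart and rescued embryos would appear to return to normal. I cannot fit a batch term to fix this, because kit and morphant status coincide exactly.

So I cannot conclude that these 2,000 genes are Gata3-regulated. Some may be, but many probably reflect library chemistry, and these data cannot tell me which. I would remake all nine libraries with one method, using SMART-Seq at matched input if RNA is scarce. Until then, I would trust only candidates confirmed across all three groups by a common assay, such as RT-qPCR on the original RNA or in situ hybridisation.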